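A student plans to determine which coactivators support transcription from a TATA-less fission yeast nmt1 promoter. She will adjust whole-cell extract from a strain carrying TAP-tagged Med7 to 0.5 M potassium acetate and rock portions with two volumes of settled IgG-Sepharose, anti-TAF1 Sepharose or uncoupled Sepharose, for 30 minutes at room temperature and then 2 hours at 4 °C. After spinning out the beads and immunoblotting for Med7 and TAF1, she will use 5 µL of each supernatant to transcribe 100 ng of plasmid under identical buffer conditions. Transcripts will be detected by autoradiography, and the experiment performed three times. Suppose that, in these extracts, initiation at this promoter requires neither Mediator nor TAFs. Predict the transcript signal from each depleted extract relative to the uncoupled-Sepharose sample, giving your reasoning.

Both depleted extracts should give about the same transcript signal as the uncoupled-Sepharose sample, within the variation among the three repeats.

IgG binds the protein A portion of the TAP tag and removes Med7-containing Mediator, while anti-TAF1 removes TAF1 and its associated TFIID subunits. The immunoblots should show each target depleted from the appropriate supernatant. Since initiation here needs neither complex, the remaining polymerase II and general factors can still transcribe the plasmid.

Could the beads remove that machinery too? Mediator contacts polymerase II, and TFIID contains TBP, but transcription would fall only if enough were removed to become limiting. The 0.5 M potassium acetate weakens loose associations, and yeast extracts contain substantial polymerase outside Mediator and TBP outside TFIID, so ample amounts should remain. Dilution, nonspecific sticking to Sepharose and activity lost during incubation are shared with the uncoupled control.

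The autoradiograph should therefore show a band of the same size and similar intensity in all three lanes, despite successful depletion of Med7 or TAF1.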